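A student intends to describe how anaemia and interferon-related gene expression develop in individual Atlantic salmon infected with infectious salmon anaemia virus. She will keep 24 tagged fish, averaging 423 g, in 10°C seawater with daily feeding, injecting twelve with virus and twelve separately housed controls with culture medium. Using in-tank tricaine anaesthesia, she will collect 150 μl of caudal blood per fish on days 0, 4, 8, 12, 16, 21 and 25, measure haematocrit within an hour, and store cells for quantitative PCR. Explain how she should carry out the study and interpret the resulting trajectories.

I picture a fish being anaesthetised, lifted, bled and returned every four or five days, and first wonder whether it can afford the blood. At roughly 3 to 5% of body mass, it has about 13 to 21 ml. Each draw takes around 1%, and the six before the final sample total 0.9 ml, or 4 to 7%. Replacement is slow at 10°C, but even with none, a haematocrit of 40% would fall by only about two or three points. Losses would need to be several times larger to resemble substantial viral anaemia, and the controls lose the same amount.

During capture, I expect adrenaline and reduced ventilation to swell red cells and release more from the spleen, and swelling can continue in the tube. That could add a few haematocrit points, but in-tank anaesthesia limits chasing, and prompt measurement limits storage effects. The fish then has days to recover, while brief handling is unlikely to mimic a strong antiviral transcriptional response.

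I would have her proceed as planned, bleeding before injection on day 0, keeping anaesthetic exposure and aeration consistent, and using anticoagulated blood that is mixed and spun promptly. She should stabilise the cells for RNA immediately and use reference genes that remain stable during infection. Salmon red cells are nucleated and respond to interferon, so they will contribute much of the signal. Measuring viral RNA in the same samples would help establish the sequence of events.

She should plot each fish against its own baseline and the concurrent controls. I expect controls to stay steady or drift slightly down, while infected fish show rising interferon-related expression before or alongside a larger haematocrit fall, probably in the second or third week. That excess fall can be attributed to infection. Fish that die or reach humane endpoints should remain in the plots until removal, so that their loss is not mistaken for recovery.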